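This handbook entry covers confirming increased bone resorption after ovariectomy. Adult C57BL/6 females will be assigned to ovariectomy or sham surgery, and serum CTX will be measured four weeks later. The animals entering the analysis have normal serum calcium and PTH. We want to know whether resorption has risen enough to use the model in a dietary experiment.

High CTX can conceal badly impaired osteoclasts in mice that have dense bones with osteoclasts present. The suggested reasons, neither proven, are an enlarged bone surface carrying many weak cells, or collagen breakdown associated with low calcium, high PTH and rickets. These are ordinary ovariectomized mice with normal calcium and PTH. They have neither excess bone surface nor rickets, so read CTX in the usual way.

1. Match the groups for age and assign surgery at random. Turnover changes with age, which could otherwise be confused with an effect of surgery.
2. Collect blood before surgery and at four weeks, at the same time of day and after the same short fast. Feeding and daily rhythm both affect CTX.
3. Separate the serum promptly and freeze it in aliquots. Uniform handling keeps storage differences out of the comparison.
4. Run a mouse CTX assay in duplicate, with standards, controls and both groups on each plate. This prevents plate variation from looking like a group difference.
5. Dilute and repeat any sample above the standard curve, because extrapolated concentrations are unreliable.
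6. Compare the groups at four weeks, adjusting for baseline and treating each mouse as one observation. The shams account for ageing and for the operation itself. Report the difference with its confidence interval.
7. Weigh the uterus at necropsy, since atrophy confirms the loss of ovarian estrogen.

Osteoclast cultures are unnecessary for this question. If CTX rises relative to the shams, record increased resorption and use the size of that rise to plan the dietary experiment.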